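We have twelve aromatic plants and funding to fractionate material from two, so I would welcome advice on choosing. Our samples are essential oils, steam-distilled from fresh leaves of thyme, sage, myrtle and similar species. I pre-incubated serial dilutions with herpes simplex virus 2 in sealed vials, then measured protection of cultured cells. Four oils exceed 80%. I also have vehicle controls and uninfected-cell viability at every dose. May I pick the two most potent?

Ranking by protection is the standard approach, and its weakness with alcoholic leaf extracts is that it can reward pheophorbide A. Traces of that common chlorophyll derivative can explain the whole effect on an enveloped virus, even in the dark. For such extracts, you would quantify it and favor protection beyond what the pure pigment's curve predicts in the same assay. Laboratories have had mixed results, so check that curve yourself if you ever switch to solvent extraction.

Your samples were steam-distilled, however. Pheophorbide A is not volatile and stays in the still, so your proposed ranking is appropriate.

1. Confirm that the vehicle alone does not protect, and estimate noise from the controls.
2. Remove doses that damage uninfected cells.
3. Fit dose-response curves, keeping oils that still exceed 80% protection.
4. Choose the two with the lowest effective doses, preferring a wider margin to toxicity when they are close.
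5. Confirm both in independent runs with fresh dilutions.

Then fractionate those oils and follow the measured activity, checking viability alongside each fraction.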